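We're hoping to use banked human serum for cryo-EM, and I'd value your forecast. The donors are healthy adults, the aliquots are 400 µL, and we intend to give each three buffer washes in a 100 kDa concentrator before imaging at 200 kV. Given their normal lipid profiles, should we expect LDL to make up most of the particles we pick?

It should make up more of the sample than VLDL does, but I doubt it will dominate your picks. You'll be looking through a film in which the targets have a great deal of company. All the molecules at different depths contribute to one flat image, and their combined noise can drown a small particle while sparing a bigger one.

Clotting removes fibrinogen, but serum still has its albumin and immunoglobulins. I suspect these will make LDL seem uncommon and your average diameter too large, which you might blame on storage.

The evidence is qualitative and comes from plasma under one imaging setup. There, washing over a 100 kDa membrane leaves sufficient protein that LDL can be identified only provisionally, even on grids with evident VLDL and occasional small vesicles. A 35 nm size exclusion column gets rid of the haze but depletes LDL along with it.

Before committing the bank, put equal amounts of purified LDL into buffer and into one washed aliquot, and image both at similar ice thickness. If the spike is hard to see in serum, use NMR or pilot density ultracentrifugation for LDL.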